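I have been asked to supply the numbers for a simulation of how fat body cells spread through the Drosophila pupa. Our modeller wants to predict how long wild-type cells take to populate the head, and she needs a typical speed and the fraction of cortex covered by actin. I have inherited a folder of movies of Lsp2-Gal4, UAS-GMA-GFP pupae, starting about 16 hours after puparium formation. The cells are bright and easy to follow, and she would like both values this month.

Movies like these come from making a cell express a protein that binds the very actin it moves with. My folder therefore describes GMA-expressing cells. GMA-GFP alters their speed, apparently downwards, without the thick bundles and rings that give away Utrophin-GFP. Neither attractive footage nor our history with the stock makes these speeds wild type, and an underestimate would delay every predicted arrival.

I will collect both inputs afresh with LifeAct-GFP, which does not significantly change speed here. Since that does not prove it inert, I will film Lsp2-Gal4 pupae expressing nuclear mCherry with and without it, about 20 each, for three hours at 90-second intervals. For corrected head tracks lasting at least 90 minutes, I will divide path length by duration and average per pupa. The bias is reporter speed divided by control speed, minus one, with a confidence interval across pupae.

The modeller gets the mCherry-only speed and its frame interval. She gets cortical coverage from LifeAct-GFP once the bias proves small and confocal movies show normal waves and a shifting meshwork.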